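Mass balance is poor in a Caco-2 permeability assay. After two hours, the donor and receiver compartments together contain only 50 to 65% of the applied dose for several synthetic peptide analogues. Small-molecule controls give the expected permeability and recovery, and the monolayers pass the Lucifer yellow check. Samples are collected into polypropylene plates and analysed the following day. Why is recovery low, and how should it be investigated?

My best bet is adsorption to plastic, particularly during overnight storage, followed by peptidase degradation and then retention in the cells or filter. Your controls show that the monolayers work, but would miss these peptide-specific losses.

One experiment should separate them. Incubate dosing solution for two hours with monolayers, with cell-free inserts, and in buffer previously exposed to cells. Split each sample, including time zero, between immediate quenching and analysis and your usual overnight handling. Rinse and extract the monolayers and filters too.

Loss only after storage implicates collection. Use low-binding plates preloaded with acetonitrile, formic acid and internal standard, aiming for 30 to 50% solvent and 0.5% acid, and check solubility and peak shape. Loss in cell-free inserts indicates binding to the apparatus, which 0.1 to 1% BSA often reduces, although you must precipitate it before analysis.

Loss with cells or conditioned buffer, accompanied by fragments on full-scan LC-MS, indicates proteolysis. Try inhibitors matched to the cleavage, such as bestatin for aminopeptidases or diprotin A for DPP-IV, and recheck monolayer integrity. Intact peptide in the cell extract simply belongs in the mass balance.

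Aim for at least 80% recovery, using the measured starting concentration and counting all withdrawn samples. Until then, treat the permeability ranking as provisional, since losses may differ between analogues.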